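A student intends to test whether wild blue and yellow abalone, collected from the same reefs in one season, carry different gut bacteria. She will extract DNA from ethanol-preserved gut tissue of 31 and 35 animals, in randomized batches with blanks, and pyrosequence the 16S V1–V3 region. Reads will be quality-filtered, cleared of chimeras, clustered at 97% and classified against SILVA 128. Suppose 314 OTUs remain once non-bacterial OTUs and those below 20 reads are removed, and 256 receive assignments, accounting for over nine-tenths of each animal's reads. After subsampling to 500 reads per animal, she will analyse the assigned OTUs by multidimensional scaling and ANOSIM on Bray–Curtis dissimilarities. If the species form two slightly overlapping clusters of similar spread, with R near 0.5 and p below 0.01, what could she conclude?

Sequencing 16S amplicons gives a profile of the relative abundances of bacterial types in each animal, and subsampling puts all animals at equal depth. Bray–Curtis dissimilarity compares these profiles and is driven mainly by the abundant OTUs. ANOSIM then ranks the dissimilarities and asks whether pairs from different species are less alike than pairs from the same species. An R near 0 means no separation, while an R of 1 means complete separation.

Leaving out 58 of the 314 OTUs might seem a substantial loss, but what counts for Bray–Curtis is their share of the reads. They make up less than a tenth in every animal, so restoring them would shift the dissimilarities only modestly and would be very unlikely to erase a separation this strong. Likewise, 500 reads will miss rare types but measure common ones adequately: an OTU at 20% has a sampling error of roughly two percentage points. That noise affects both species and tends to blur differences.

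An R near 0.5 indicates substantial but incomplete separation, in keeping with the slight overlap, and p below 0.01 means that shuffled species labels rarely produce so large a value. The similar spreads support a shift in typical composition, as opposed to one species simply being more variable. Shared reefs and season, together with randomized extraction, make location, timing and batch poor explanations.

She could conclude that blue and yellow abalone on these reefs, in this season, carry gut bacterial communities that differ clearly in composition, with some overlap between individuals. The comparison establishes an association with host species, which could arise through diet, physiology or both.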